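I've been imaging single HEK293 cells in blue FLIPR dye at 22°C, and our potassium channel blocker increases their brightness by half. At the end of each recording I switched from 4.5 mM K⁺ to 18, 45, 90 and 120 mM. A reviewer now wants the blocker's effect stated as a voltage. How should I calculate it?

A quick conversion could halve the effect through guessed Goldman-Hodgkin-Katz permeabilities, or double it through assuming K⁺ sets your cells' potential. With blocker washed out and background subtracted, plot ln(F/F0) against ln(K/4.5) above 10 mM, F0 being baseline. Fit slope and intercept; the slope is minus the apparent charge, z. Your answer is (25.4 mV/|z|) × ln(1.5). In K⁺-dominated cells, this Nernst estimate can be within about 10% of clamp. Look for z near −0.7. Magnitudes reaching 1 suggest underestimation. Well below 0.6, suspect weak depolarisation and overestimation, and patch some cells before replying.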